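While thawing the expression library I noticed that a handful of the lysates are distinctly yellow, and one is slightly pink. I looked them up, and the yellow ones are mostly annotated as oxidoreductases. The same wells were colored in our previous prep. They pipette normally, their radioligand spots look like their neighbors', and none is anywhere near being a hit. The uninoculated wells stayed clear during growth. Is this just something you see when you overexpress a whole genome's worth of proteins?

Yes, this is normal. Overexpressed proteins that carry a colored cofactor can be abundant enough to tint a lysate.

- Yellow usually means a flavin, FAD or FMN, which fits your oxidoreductase annotations.
- Pink is most often heme, or sometimes an iron-sulfur cluster or another bound metal.

The same wells being colored in both preps points to the clones themselves, and with clear blanks and ordinary spots there's no reason to suspect contamination or assay interference. If anything, it's good news, since those proteins are probably well expressed and folded.

Keep them in the screen and note their positions, as they make a free check on plate orientation and induction. They'd only need a second look if you moved to an absorbance or fluorescence readout, where the cofactors can contribute signal.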